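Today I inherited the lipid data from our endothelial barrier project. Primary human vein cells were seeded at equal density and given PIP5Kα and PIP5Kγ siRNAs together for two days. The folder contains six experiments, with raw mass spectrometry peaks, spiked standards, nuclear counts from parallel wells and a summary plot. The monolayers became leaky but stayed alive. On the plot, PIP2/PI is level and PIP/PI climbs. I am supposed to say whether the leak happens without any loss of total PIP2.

My answer depends on what happened to PI, since both plotted values are divided by it. Prolonged loss of these two kinases can deplete PI while cells survive. I don't know whether that extends to endothelium, and the cause is unsettled. But a ratio's fold change is just the numerator's fold change over the denominator's. If PI and PIP2 each fell 15% and PIP never moved, I would see level PIP2/PI and an 18% rise in PIP/PI. Small error bars would not warn me.

So I will start with PI divided only by its spiked standard, pairing treated and control wells within each experiment. The nuclear counts will help me tell whether a lower signal just means fewer cells. I can keep the plot if the confidence interval excludes a PI shift that would change my answer.

Failing that, I will replot each standard-corrected lipid per cell. I expect more scatter, and protein or another phospholipid may do no better. For 80% power I need around 16 × (CV/d)² replicates per group, taking the coefficient of variation (CV) from controls and d as the fractional loss. Were the CV 0.30, finding a 20% loss would take 36. With six, a nonsignificant difference would settle nothing, and I would have to report PIP2 as undetermined.

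I would then request a pan-PIP5K inhibitor dose series lasting about half an hour. Doses must be found in these cells, probably in the micromolar range, because purified-enzyme potency can understate the requirement a thousandfold or more. PI needs checking there too, particularly where solubility becomes marginal. I would also want a second compound, though a close relative could share its off-target effects.

Blotting for a compensating isoform comes last, if PIP2 per cell really holds up. For now, I cannot tell the group that the leak occurs with PIP2 intact.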